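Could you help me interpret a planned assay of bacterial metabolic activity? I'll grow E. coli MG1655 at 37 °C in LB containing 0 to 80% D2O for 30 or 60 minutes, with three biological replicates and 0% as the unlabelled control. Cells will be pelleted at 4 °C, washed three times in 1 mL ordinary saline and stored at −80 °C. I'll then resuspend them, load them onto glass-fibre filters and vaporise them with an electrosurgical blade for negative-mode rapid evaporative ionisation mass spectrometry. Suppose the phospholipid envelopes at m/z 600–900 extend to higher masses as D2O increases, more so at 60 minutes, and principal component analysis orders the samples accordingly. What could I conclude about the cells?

Deuterium from heavy water enters fatty acids during synthesis, both directly and through NADPH, forming stable carbon-deuterium bonds. New phospholipids therefore carry a spread of extra masses in steps of about 1.006 Da. Since E. coli doubles in roughly 20 to 30 minutes in LB, a substantial fraction of its membrane can be new within these labelling periods.

The main alternative is chemical exchange, which needs no metabolism. However, phosphatidylethanolamine and phosphatidylglycerol have only a few readily exchangeable hydrogens, on oxygen and nitrogen, and these revert rapidly in ordinary saline. Even with roughly 50 µL carried over each time, three 1 mL washes dilute the heavy water about 8,000-fold, to around natural abundance. Acyl-chain hydrogens do not exchange appreciably under these culture conditions, and rapid exchange would not keep increasing between 30 and 60 minutes. Exchange therefore cannot reasonably explain the pattern.

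A more relevant limit is that heavy water can slow growth, particularly towards 80%. This would reduce the amount of new lipid while each new molecule still carried more label. It cannot create a false mass shift, but it means that a larger shift at higher D2O reflects greater label availability rather than greater activity.

The supported conclusion is that the cells were metabolically active and synthesising phospholipids during incubation, with labelled lipid continuing to accumulate between 30 and 60 minutes. The principal component ordering summarises that incorporation, provided its loadings fall on the shifted envelopes. This is a population measurement, so it does not show that every cell was active. To compare activity between conditions, hold D2O constant and measure the labelled fraction of assigned lipids over time.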